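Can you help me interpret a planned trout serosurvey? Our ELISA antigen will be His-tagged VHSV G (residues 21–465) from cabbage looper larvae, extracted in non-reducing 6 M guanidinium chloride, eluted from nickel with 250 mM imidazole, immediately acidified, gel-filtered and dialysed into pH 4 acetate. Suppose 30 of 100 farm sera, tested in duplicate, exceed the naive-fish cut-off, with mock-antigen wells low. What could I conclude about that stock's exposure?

The guanidinium step stands out, because it unfolds G and some conformational epitopes may not return on dialysis. However, extraction without a reducing agent allows existing disulfide bonds to survive, which helps partial refolding, and the trout response to G includes antibodies against linear epitopes that need no native fold. The direction of any error also matters. Losing epitopes would make you miss some exposed fish, but would not explain 30 sera reacting above naive controls while mock-antigen wells stay low. A cut-off set at the usual two or three standard deviations should produce only a few false positives per hundred.

You could therefore conclude that a substantial part of the stock has antibodies to VHSV G, which in unvaccinated fish is good evidence of previous exposure. Report an apparent seroprevalence of 30%, with a 95% confidence interval of roughly 21–40%. The proportion ever exposed may be higher, since not every fish seroconverts detectably and titres wane. Whether virus is still present is a separate question, answered by RT-qPCR or virus isolation.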